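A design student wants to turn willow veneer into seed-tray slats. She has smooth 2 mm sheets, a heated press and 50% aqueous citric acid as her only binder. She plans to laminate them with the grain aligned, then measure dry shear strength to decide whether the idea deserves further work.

1. What produces the strength she will measure? Hot acid esterifies the wood's own polymers, helping tightly touching surfaces bond.

2. Where should the solution go? She should spray about 134 g/m² on one face per joint, dry it and hot-press it against untreated veneer in stages peaking at 3 MPa. Coating both faces, as with ordinary glue, can make poplar plies separate badly.

3. Will willow behave likewise? That is uncertain, and even the poplar evidence is qualitative. She should press replicates both ways, inspect their edges and compare shear strengths.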